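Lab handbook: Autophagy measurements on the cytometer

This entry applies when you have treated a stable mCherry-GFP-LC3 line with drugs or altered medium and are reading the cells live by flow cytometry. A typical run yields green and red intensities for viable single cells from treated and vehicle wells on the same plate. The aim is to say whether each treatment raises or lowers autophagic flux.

The mCherry signal can drop nearly as much as GFP in the first six hours of induction, because lysosomes degrade the reporter as well as quenching its GFP. A ratio removes whatever the channels share, including real flux. The essential habit is therefore to keep them apart and correct each one.

1. Treat a line expressing mCherry-GFP without LC3 identically. Nonspecific changes of several percent matter when true effects are only 15–20%.
2. Run a starvation time course, and pick an early time when both signals fall beyond replicate noise. Try six hours first. Other labs report mixed results, so this also checks whether your line loses mCherry.
3. Calculate F = treated intensity / same-plate vehicle intensity for each line and channel, to remove plate differences. Use either means or medians throughout.
4. Calculate R = F(LC3 line) / F(control line) for each channel, to remove changes unrelated to LC3.
5. Report formation = 1 − R(GFP) and degradation = 1 − R(mCherry), because making autolysosomes and digesting their contents can change separately. Positive means activation, and negative means inhibition.
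6. Plot one score against the other. Base thresholds on vehicle variation across at least three independent experiments, so that they reflect everyday noise.
7. Choose inducers by GFP loss. Red loss as well supports complete flux, and its absence suggests slow or limiting degradation.
8. Retest several doses, since the best dose for formation may add no degradation. Compare fed and starved cells with their own controls, since effects can reverse.
9. Verify the route. Bafilomycin A1 should largely block both losses, and brief proteasome inhibition should not. Confirm hits by LC3 immunoblot with and without bafilomycin.
10. Measure GFP-Rab7 turnover and LysoTracker staining in separate cells to find doses that spare general endolysosomal activity.

Never fix the samples, as fixation abolishes the pH gradient. Per-cell ratios reduce expression noise and have not been shown to be inferior, so they remain an option where you have verified stable mCherry.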